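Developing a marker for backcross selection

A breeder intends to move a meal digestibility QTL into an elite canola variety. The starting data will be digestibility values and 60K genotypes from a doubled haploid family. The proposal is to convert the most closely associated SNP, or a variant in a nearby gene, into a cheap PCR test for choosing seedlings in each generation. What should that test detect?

Establish what is being inherited before designing the test. A SNP can map accurately although one parent's C segment has been replaced by duplicated A sequence, leaving no second C allele for a PCR assay to find.

Inspect unfiltered data for contiguous failures in one parent and about half the family, and relate presence of that block to digestibility. Check for loss by Sanger sequencing an amplicon shared by both subgenomes, with the intact parent as a double-peak control. Then align tenfold long reads from the affected parent to the intact parent's assembly, excluding secondary alignments. Replacement gives roughly zero and twice the chromosome average on C and A respectively. Locate both junctions with subgenome-specific 15-mers and sequence them.

Why does the SNP call at all? The likeliest account is that its probe detects the A copy, but a linked sequence outside the deletion remains possible. The behaviour is known for one A05-for-C05 event, and these steps are workable whichever account holds.

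If replacement is confirmed, select with a junction assay, first testing known heterozygotes to learn whether it distinguishes them from homozygotes.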